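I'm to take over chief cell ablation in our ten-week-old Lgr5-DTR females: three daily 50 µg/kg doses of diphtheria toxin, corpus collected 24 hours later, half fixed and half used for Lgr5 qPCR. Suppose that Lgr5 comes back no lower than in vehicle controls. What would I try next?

I'd be counting one population by a signal that others might also give. Any that do will inflate the count. Water testers meet this when unrelated bacteria turn Legionella test wells brown, making an outlet look resistant to disinfection.

My extra sources would be surviving gland and isthmus cells, which probably turn up Lgr5 after injury. I could end up raising a dose that already works.

Lgr5 mRNA can stay at control levels with nearly every chief cell gone, and in situ hybridization can mislead too. Labs differ on this, so I need to check our mice. Next, then, I'll stain the fixed halves for gastric intrinsic factor (GIF), count positive cells per gland against vehicle, and confirm the loss histologically. I'll revisit dosing only if basal GIF-positive cells persist.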